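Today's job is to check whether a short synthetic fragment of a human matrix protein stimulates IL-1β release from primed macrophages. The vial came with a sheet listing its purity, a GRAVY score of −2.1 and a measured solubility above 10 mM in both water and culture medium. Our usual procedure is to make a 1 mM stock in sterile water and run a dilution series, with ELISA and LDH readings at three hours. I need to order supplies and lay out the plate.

I should make the stock in water and run the assay as usual. The case for changing solvent arises with hydrophobic peptides such as candidalysin, which can persist in water as microparticles. Less peptide then reaches the cells in solution, and macrophages that swallow the particles may activate NLRP3 for that reason alone. Such a peptide is better dissolved in neat DMSO first. Even there, results differ between labs, so it is worth checking with one's own material.

This fragment has a strongly negative hydropathy score and, more decisively, has been shown to dissolve at ten times my stock concentration. It stays dissolved in medium too. DMSO would solve nothing and would give me another solvent effect to control for.

For 1 mM, the water volume in µL is 1,000,000 times the net peptide mass in mg, divided by the molecular weight. I will dilute into serum-free medium, give control wells the same amount of water, and include nigericin as a positive control. Then I can read the dose response normally.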